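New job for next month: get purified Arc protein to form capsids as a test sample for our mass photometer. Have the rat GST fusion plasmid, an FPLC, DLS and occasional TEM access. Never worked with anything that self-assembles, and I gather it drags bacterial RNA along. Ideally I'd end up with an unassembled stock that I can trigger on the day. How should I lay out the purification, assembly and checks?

I'd strip the RNA, store Arc as small oligomers, and trigger assembly with phosphate and added RNA. Expect a mixture, as Arc rarely gives pure monomers or uniform capsids.

Express in BL21(DE3) overnight at 16 to 18 °C. Lyse in 50 mM Tris pH 8, 150 mM NaCl, 2 mM magnesium chloride and 1 mM DTT with protease inhibitors and Benzonase. Bind to glutathione resin, wash thoroughly with 1 M NaCl, return to 150 mM and cleave off the GST, which dimerises. Run Superose 6 and keep the late Arc peak. Aim for an A260/A280 near 0.6, adding anion exchange if it exceeds about 0.8. Snap-freeze aliquots at around 2 mg/mL, and check one by DLS after thawing.

Using 1 mg/mL protein, compare 500 mM sodium phosphate at pH 7.5, mRNA at about a tenth of the protein mass, and both together, for two hours at room temperature and overnight. Look for particles around 30 nm by DLS, then confirm shells by TEM, rinsing grids briefly because phosphate precipitates uranyl stain.

Dilute only seconds before mass photometry, since capsids may dissociate, and run buffer and RNA blanks. Check that your instrument covers several megadaltons. If triggering proves unreliable, purify preformed capsids from an unstripped preparation. If you only need a dependable large standard, empty AAV capsids are easier.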